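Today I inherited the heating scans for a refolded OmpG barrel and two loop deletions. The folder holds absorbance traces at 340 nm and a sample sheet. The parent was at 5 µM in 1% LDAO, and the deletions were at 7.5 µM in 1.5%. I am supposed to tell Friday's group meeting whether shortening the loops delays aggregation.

Taking 1% LDAO as 43 mM, I get 8,600 detergents per protein throughout. That tempts me to compare directly, but the deletions had half again as much of everything. This alone could raise their midpoints, since extra detergent can apparently more than offset extra protein. Having spare micelles already doesn't mean protection has levelled off.

Would a protein titration settle it? No. It might show earlier aggregation at higher concentration and persuade me that the deletions were handicapped, when they actually had an advantage.

So I need two sets of parent samples: 5–25 µM with LDAO held at 1%, and 2.5–20 µM with LDAO rising proportionally. I'll check circular dichroism and oligomers first, try several ramps, subtract each detergent blank and fit sigmoids. Flat traces get no midpoint. The expected directions come from only one barrel variant, so my plots must decide.

Then I'll choose a dilute, folded condition where the trends are linear and transitions finish, and run fresh refoldings of all three there on one ramp. Until then, I can't credit the loops.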